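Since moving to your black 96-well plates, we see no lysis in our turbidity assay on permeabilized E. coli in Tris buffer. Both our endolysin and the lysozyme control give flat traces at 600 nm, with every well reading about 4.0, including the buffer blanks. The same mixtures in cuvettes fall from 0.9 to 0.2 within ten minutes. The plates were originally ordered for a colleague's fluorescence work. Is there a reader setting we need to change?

The plates almost certainly have solid black bottoms, so no reader setting will help. Absorbance needs light to pass through the well, and a reading of 4.0 even in the blanks means essentially none is reaching the detector. Solid black plates suit fluorescence because that can be read from above. Your cuvette results show that the enzymes and cells are working.

1. Hold an empty plate up to the light. If you can't see through the wells, that confirms it. If the bottoms are clear, look for a backing film or opaque seal, then check that the plate is seated properly and the right plate type is selected.
2. Switch to clear, flat-bottomed plates. Ordinary untreated polystyrene is fine, or use black plates with clear bottoms if you also need fluorescence.
3. Run buffer, cells alone and cells with lysozyme at 200 µL per well, reading at 600 nm every 20 to 30 seconds for 15 minutes. Blanks should read about 0.04.

Expect a starting value near 0.5 instead of 0.9, because the light path is shorter than in a cuvette. Your reaction is quick, so add the enzyme last with a multichannel and start reading immediately.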